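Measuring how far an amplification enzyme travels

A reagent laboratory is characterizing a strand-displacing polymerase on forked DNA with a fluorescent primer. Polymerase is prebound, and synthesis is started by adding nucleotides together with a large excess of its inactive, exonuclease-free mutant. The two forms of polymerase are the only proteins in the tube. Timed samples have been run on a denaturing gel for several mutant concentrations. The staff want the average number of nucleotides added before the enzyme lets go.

With an effective trap, each extended primer records one visit by one polymerase. That visit reflects natural processivity provided the trap leaves the working complex undisturbed.

In a helicase-driven replisome, an inactive polymerase may break this condition by binding the helicase and making the fork last longer. Products can then lengthen, and an active-enzyme comparison is needed to interpret them. In this tube, however, the polymerase opens the duplex itself and there is no helicase for the mutant to support. Read the gel as a standard trap assay.

First confirm that mixing the mutant with DNA before adding active enzyme suppresses extension. Choose a time at which products have stopped growing, subtract background and exclude unextended primer. Calculate the mean extension as Σ(nᵢIᵢ)/ΣIᵢ, where nᵢ is the number of nucleotides added and Iᵢ is the intensity of that band. As in any trap assay, use a concentration range over which the answer is steady. Report this mean as the processivity, or as a lower bound if many products reach the template's end.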